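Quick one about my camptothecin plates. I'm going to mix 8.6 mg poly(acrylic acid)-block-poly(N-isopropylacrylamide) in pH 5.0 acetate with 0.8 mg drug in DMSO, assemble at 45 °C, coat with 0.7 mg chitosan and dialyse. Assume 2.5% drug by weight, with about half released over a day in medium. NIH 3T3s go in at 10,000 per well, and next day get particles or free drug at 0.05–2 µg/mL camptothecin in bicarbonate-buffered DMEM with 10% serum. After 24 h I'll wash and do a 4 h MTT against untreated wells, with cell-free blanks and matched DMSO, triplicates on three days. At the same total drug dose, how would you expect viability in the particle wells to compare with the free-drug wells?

Let's start with what differs between the wells besides release rate. Only the particle wells contain carrier, and neither untreated cells nor matched DMSO cancels that. At 2.5% loading, we are adding about 2–80 µg/mL of particles. Could the poly(acrylic acid) hurt the cells? Even if it made up half the mass, we would have roughly 0.5 mM acid groups against tens of millimolar bicarbonate, so acidification is negligible. These polymers are generally well tolerated at such concentrations, and the chitosan amounts to only about 6 µg/mL at the top dose. The carrier would need to kill a sizeable fraction of cells to reverse the comparison, which is unlikely. Empty particles at matched mass would confirm that.

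Next we have the drug's chemical form. Camptothecin's active lactone opens within tens of minutes in medium, whereas particles assembled at pH 5 may protect it. Could half the dose, delivered fresh, beat the full dose? Hydrolysis is reversible, so the free drug keeps roughly 10–20% as lactone, and released drug quickly joins the same equilibrium. With steady release reaching half by 24 hours, we average about a quarter of the dose in solution. Protection would have to make up a severalfold exposure deficit, and that brief period as fresh lactone won't do it. Particle uptake could narrow the gap, but we have no reason to assume it dominates.

So we should expect viability to fall with dose in both arms, but to stay higher in the particle wells at the same total camptothecin. As a rough estimate, the particle curve will shift two- to fourfold toward higher doses. The gap should be clearest where the free-drug curve is steep, and may narrow at the top because camptothecin mainly kills cells in S phase, so its 24-hour effect tends to plateau.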